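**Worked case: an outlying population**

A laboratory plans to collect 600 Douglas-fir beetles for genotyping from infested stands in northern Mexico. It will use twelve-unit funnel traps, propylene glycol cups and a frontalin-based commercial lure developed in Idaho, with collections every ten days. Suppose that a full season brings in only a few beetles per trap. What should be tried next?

The attractant was designed for one population and is being offered to another. Chemical signals can vary across a species' range, so a borrowed recipe may recruit poorly even where the animals abound.

An Idaho blend could therefore make Mexican stands seem unproductive. This is only a suspicion, but spruce beetle gives grounds for it. In New Brunswick, MCOL, seudenol and spruce terpenes without frontalin catch several times as many as the standard regional lure, probably because they match local production better.

That recipe cannot be assumed to transfer, but the method can. Measure what the Mexican beetles emit and build candidates to match, including versions with and without frontalin. Compare them with the commercial lure in ten randomized blocks, keeping host odours constant and traps at least 15 m apart. Adopt the blend that catches most, even if it lacks the classic ingredient.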